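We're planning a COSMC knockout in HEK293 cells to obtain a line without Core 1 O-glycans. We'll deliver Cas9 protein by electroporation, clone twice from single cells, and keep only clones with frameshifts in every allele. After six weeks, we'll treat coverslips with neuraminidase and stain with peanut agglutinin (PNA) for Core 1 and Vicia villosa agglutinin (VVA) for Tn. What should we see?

Most people would worry about unedited cells, but two rounds of cloning and your genotyping deal with those.

My concern is that you expect a product to vanish after taking away just one protein that supports its formation. When two proteins overlap in function, the survivor goes on delivering something your assay can't tell apart. On endothelial cells, for instance, two proteases trim annexin A2 to almost the same size, so a shortened band stays on the blot when either is inhibited.

Your equivalent of that band is PNA staining. COSMC folds the Core 1 synthase, C1GALT1, and the presumed pseudogene COSMC2 appears to do so too, much less efficiently. You could end up calling a line negative while it still makes the glycan.

Expect bright VVA and greatly reduced PNA, possibly with a faint signal across most cells that probably represents real Core 1. Neither the sequence nor the VVA proves complete truncation. Exposures chosen for wild type can miss the remainder, so take longer, matched ones beside no-lectin, sugar-competition and C1GALT1-knockout controls. Calculate (knockout − background) / (wild type − background), and report it as relative lectin binding. Since you need Core 1 gone, target C1GALT1 or both chaperone genes, then stain again to verify.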